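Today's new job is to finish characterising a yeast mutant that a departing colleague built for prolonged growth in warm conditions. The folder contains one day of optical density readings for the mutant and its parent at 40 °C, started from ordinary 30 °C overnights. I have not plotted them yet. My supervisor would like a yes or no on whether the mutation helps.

Whatever that file shows, it cannot justify a no. A real advantage may not surface until a couple of days after the shift, perhaps because cells are still using components made at 30 °C. The mechanism is unproven, and I will have to find the delay myself by keeping the cells dividing.

I will raise five separate colonies of each strain at 30 °C, then seed 20 mL YPD flasks at OD600 0.1 and shake them at 200 rpm and 40 ± 0.5 °C. Every 24 hours, each gets read and reset to 0.1 in fresh medium, with an inoculum of 0.1 × final volume / measured OD600. I need seven rounds regardless of early ties, and more if the plotted densities have not levelled off.

My answer will come from each lineage's mean over the closing three rounds, compared between strains by a two-sided Welch's t-test. The gap should recur across days and lineages, since an isolated leap could be a new mutation. Parallel flasks at 30 °C will show whether it depends on heat.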